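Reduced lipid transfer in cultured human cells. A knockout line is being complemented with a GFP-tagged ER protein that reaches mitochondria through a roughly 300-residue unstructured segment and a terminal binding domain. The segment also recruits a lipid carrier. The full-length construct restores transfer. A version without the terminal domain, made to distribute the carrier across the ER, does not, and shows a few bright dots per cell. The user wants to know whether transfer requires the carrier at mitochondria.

The long unstructured segment now has a free end, and the signal forms dots where an ER network was expected. In yeast, tagged Ist2 behaves similarly on losing its distal anchor, apparently aggregating unless another anchor is supplied. Your transfer defect may therefore reflect loss of usable protein. Other labs report mixed results, and this tether may differ, so test it directly.

1. Image both constructs in the knockout with ER and mitochondrial markers. General ER targeting should include the nuclear envelope. If stray dots recur across independent lines, redesign. Do not count on selecting dimmer cells.
2. Add a substitute mitochondrial outer membrane anchor. Recovery supports a need for attachment at both ends, but also restores tethering, so this construct cannot relocate the carrier.
3. For relocation, graft only the carrier-binding region onto a well-behaved ER resident, facing the cytosol. The approach is untested, so try several spacer lengths.
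4. Confirm localization, then compare carrier recruitment with that of a binding-site mutant.

Measure transfer again once a construct passes these checks.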